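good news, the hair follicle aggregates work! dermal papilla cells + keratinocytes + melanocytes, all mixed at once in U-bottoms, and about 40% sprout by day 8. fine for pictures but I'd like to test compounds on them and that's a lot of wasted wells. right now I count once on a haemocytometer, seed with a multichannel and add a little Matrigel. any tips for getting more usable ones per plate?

Nice! I'd start by making the Matrigel and cell numbers more consistent, since "a little" can vary a lot between wells. Try 2% v/v final, mixed into one ice-cold master suspension of all three cell types using chilled tips. Seed into ultra-low-attachment plates, spin at about 100 g for two minutes, and keep them at 4°C for around 30 minutes before incubating, so the cells gather before the matrix sets. Stick to one Matrigel lot.

Strain each cell type, then count twice with trypan blue, scoring at least 200 cells. Remix the reservoir before every column because cells settle quickly, and reverse pipette to avoid bubbles. Fill the outer wells with PBS if your failures cluster at the edges.

If day 1 aggregates look uniform but still sprout unevenly, suspect the cells. Dermal papilla cells lose their inductive ability quickly in flat culture, so use the earliest passage you can, ideally by passage 3 or 4, and harvest keratinocytes while subconfluent. Then run one plate comparing papilla to keratinocyte ratios of 1:2, 1:1 and 2:1 at 1% and 2% Matrigel, holding total cells and melanocytes constant. Include your current recipe and repeat the winner with a fresh preparation. If nothing helps, try another papilla donor or preform papilla spheroids for a day or two before adding the other cells.

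You may never get every well to sprout, so selection helps too. Photograph the plate on days 1 to 4 and see whether size or early budding predicts day 8 success. For growth or pigmentation assays, pick newly sprouted aggregates, move them into an assay plate with wide-bore tips, randomise them and measure each against its own baseline. At 40%, seeding 180 wells gives you about 70 to choose from.

For compounds meant to affect follicle formation, dose before sprouting and count every well, since the failures are part of your result. Either way, keep DMSO matched and at or below 0.1%.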